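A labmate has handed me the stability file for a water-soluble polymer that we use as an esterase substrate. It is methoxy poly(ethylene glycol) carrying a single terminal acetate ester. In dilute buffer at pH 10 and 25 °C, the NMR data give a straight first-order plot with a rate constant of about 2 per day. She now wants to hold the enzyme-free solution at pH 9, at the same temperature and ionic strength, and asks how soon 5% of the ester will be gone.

Before I scale a polymer's hydrolysis rate by pH, I want to know what surrounds the ester. In polymers of 2-(dimethylamino)ethyl acrylate, the tenfold rule badly overstates protection by mild acid, possibly because neighbouring amines alter the local environment. Those chains also hydrolyse more slowly as they age, probably because they collect carboxylates that repel hydroxide. For them I would need early and late rates at the storage pH.

This chain is an uncharged polyether with one ester and no amines. When that ester breaks, acetate leaves and a neutral alcohol remains, so no charge builds up beside unreacted esters. The straight plot agrees with that picture. Both pH values are also alkaline enough for hydroxide attack to dominate.

The ordinary calculation is therefore appropriate. One pH unit lower means a tenth of the hydroxide, so k is about 0.2 per day. Starting from intact material, the time to 5% loss is −ln(0.95)/0.2, which is about a quarter of a day, or six hours.

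I will suggest that she make the solution fresh for each half-day session and run her usual enzyme-free blank.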